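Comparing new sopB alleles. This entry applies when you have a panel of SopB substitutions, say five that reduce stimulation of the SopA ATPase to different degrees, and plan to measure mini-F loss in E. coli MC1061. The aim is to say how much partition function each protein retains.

1. Measure loss with each allele at its native locus. This shows what the natural plasmid tolerates, but poor stimulators add little loss there, even with a constitutive promoter.
2. Also clone each sopAB, with its Shine-Dalgarno sequence, under the lac promoter in a low-copy pSC101 vector. Supplied separately at about tenfold the native level, poor stimulators raise loss hundreds of times while wild type stays stable.
3. Add a mini-F carrying sopC but no sopAB or functional ccdB, so that cells losing it survive. Stay in MC1061, which lacks LacI, because a LacI-producing host with lower expression narrows the assay window.
4. Pregrow with both antibiotics. Dilute into M9 with 0.4% glycerol, 1 µg/ml thiamine and 20 µg/ml leucine at 37°C, dropping only mini-F selection so that loss can accumulate.
5. Plate timed samples on LB and replica-plate to selective medium to obtain loss per generation.
6. Run at least three assays with wild-type, partition-free and native-locus controls for comparison, and immunoblot SopA to check expression.
7. Rank the five proteins by their two-plasmid rates, and quote step 1 for natural stability.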